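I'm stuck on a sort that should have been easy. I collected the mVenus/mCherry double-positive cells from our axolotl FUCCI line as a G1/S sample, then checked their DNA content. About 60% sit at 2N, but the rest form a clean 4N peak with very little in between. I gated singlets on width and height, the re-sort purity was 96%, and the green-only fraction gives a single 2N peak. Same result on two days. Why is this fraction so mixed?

My best bet is that your sort worked and the gate contains two real populations: G1/S cells at 2N and G2 or mitotic cells at 4N. Your green-only result fits mVenus being the Cdt1 reporter. In axolotl FUCCI, this reporter can be degraded in S phase and then return before division, while geminin is still high. Cells would then be double positive twice per cycle, explaining the gap between your peaks. Re-sort purity only confirms their colors. This second window may not occur in every line or tissue, so check it in yours.

The possibilities, likeliest first, are:

1. The Cdt1 reporter returns in G2. The 4N cells should have single nuclei and brighter mCherry, since geminin accumulates through S and G2. Gating on dim mCherry should enrich for G1/S.
2. Some cells are arrested in G2 or have skipped division, which is more plausible after drug treatment or prolonged culture. Look for enlarged or paired nuclei, and compare with fresh, untreated tissue.
3. Some pairs of 2N cells survived the singlet gate. This is less likely given your gating and clean green-only peak, but EDTA, straining and a gate on DNA width versus area should remove most.

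The quickest check is to plot mCherry against mVenus in your existing DNA data, colored by 2N or 4N, if both colors were retained. Then look at some sorted cells under the microscope for pairs and double nuclei.

To confirm, label with EdU until harvest for longer than G2 plus M (roughly 9 hours in spinal cord), sort, and stain for EdU, DNA and phospho-histone H3. A short pulse would miss both groups, since one has not detectably begun replication and the other has finished. G1/S cells should be EdU negative at 2N and cycling G2/M cells EdU positive at 4N, with strong phospho-H3 in mitosis. Lengthen the pulse if mitoses are unlabeled, and shorten it if many green-only cells are labeled. Sort before the click reaction, because copper quenches fluorescent proteins.

For your next collection, add Hoechst 33342, starting around 5 µg/mL for 30 to 45 minutes at your usual axolotl cell temperature, and take only the 2N double positives. If live staining resolves poorly, use the dim mCherry gate and check a fixed aliquot.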